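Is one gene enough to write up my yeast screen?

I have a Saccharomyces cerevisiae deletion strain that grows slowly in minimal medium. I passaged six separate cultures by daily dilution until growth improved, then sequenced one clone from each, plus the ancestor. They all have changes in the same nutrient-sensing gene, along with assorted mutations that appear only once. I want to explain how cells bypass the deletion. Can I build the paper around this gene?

You need another comparison first. Daily dilution rewards anything that improves growth in your medium, and wild-type yeast adapts to it too. A general improvement can recur in one gene while the mutations that bypass your deletion are spread over several. Ranking genes by hits would then mislead you.

Passage independent wild-type cultures with the same medium, vessels, temperature and dilution schedule. Sequence an endpoint clone from each, along with their ancestor, and remove ancestral variants from both sets. Include large deletions, and compare by gene rather than by exact substitution.

If your nutrient sensor also mutates in wild type, consider it a probable adaptation to passaging. Next, map the changes found only in the deletion lines onto pathways. Several of your single hits may belong to one process that would offset the defect.

If the sensor is untouched in a couple of controls, sequence that locus in more lines before trusting its absence. Finally, introduce the sensor allele and a pathway candidate into the original mutant, singly and together, and measure the function that the deletion impaired.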